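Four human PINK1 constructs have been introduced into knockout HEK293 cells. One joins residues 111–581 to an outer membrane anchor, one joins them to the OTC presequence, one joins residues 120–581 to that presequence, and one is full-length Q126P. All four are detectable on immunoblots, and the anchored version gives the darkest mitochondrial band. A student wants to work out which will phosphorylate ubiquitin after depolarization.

The usual approach ranks constructs by mitochondrial abundance, but this assumes that every accumulated molecule is active. A phospho-ubiquitin band arises only after PINK1 arrives, activates and recognizes its substrate.

Arrival normally involves the TOM import complex, where depolarization stalls PINK1. Engagement there appears to permit activation. A direct anchor bypasses this route, so predict little or no phosphorylation with or without depolarization. OTC, HSP60 and F1-ATPase beta presequences support activation of residues 111–581. Import alone is insufficient, however, since PINK1's residues 1–34 deliver that fragment without activating it.

Activation also depends on a predicted helix, residues 111–135, packing against the C-terminal extension. Everything from Ile111 must therefore remain. Starting at 120 truncates the helix and Q126P disrupts it, leaving OTC–PINK1(111–581) as the expected positive.

Because each stage can fail, each needs a control. Express the constructs at controlled levels beside wild type, kinase-inactive D384A and HSP60–PINK1(111–581), which separates targeting from truncation. Compare vehicle with 10 µM CCCP, starting at three hours. OPA1 cleavage confirms depolarization, and basal PINK1 cleavage indicates import.

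Measure mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-Ser65 ubiquitin separately, and calculate for each:

Relative signal = (band / mitochondrial loading control) / (the same ratio in depolarized wild type).

With working controls, abundant, uncleaved protein without phospho-ubiquitin fits anchoring. Normal accumulation and phospho-Ser228 without phospho-ubiquitin point to substrate recognition. Reduced accumulation with both phosphorylation signals lost points to catalysis or the helix interface. Blue native PAGE helps distinguish these, because interface mutants lose the roughly 700 kDa PINK1–TOM complex more severely than D384A.

The anchoring evidence is narrow, its explanation is inferred, and other labs' results are mixed, so test the prediction and allow for weak activity. Reported Parkin recruitment might reflect overexpression or feedback amplification. Should the anchored construct give a signal, titrate it and compare recruitment with phosphorylation.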